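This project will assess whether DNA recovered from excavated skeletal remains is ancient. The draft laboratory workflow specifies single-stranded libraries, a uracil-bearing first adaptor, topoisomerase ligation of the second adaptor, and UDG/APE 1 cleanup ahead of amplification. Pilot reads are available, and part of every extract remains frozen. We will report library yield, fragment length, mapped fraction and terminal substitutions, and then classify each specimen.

The primary analysis will plot C-to-T frequency from each read end separately. No pilot specimen will be rejected for showing only 5′ damage. Digestion also cuts sample uracils before the copied strand is complete, and it can abolish the 3′ rise. Yield, length and mapped fraction can remain normal and will not count as reassurance.

Such specimens will be classified from new libraries of the same extract, made without UDG or APE 1. These will use a short, HPLC-purified, 5′-phosphorylated first adaptor with dSpacer substituted for its uracil. After ligation, Taq copying, second-adaptor attachment and purification, nicks will be filled in the PCR mix for five minutes at 72°C. Denaturation and uracil-tolerant amplification will follow.

A blank will test dimer suppression without enzymes. Serial dilutions will set the minimum input, since dSpacer is weaker than digestion when template is very scarce.

We expect authentic material to show elevated C-to-T at both termini. We will not require 3′ G-to-A, which characterizes double-stranded preparations. Because the artifact rests on limited evidence, we will report treated and untreated profiles together.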